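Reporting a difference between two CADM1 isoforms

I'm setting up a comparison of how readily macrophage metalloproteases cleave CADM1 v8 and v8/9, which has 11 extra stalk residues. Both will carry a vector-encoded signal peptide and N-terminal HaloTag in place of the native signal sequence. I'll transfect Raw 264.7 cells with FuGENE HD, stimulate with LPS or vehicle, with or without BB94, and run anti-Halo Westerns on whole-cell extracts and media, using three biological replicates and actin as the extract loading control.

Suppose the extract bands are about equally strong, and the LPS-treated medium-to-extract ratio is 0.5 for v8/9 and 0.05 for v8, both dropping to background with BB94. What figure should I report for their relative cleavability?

If the comparison proved wrong despite clean controls, the likeliest hidden step would be delivery to the cell surface. Whole-cell extracts include protein in the secretory pathway, so equal bands do not guarantee equal access to the protease, and neither actin nor BB94 tests this. To explain the result, however, v8 would need roughly tenfold less surface exposure. Both proteins are natural isoforms with the same signal peptide, tag, Ig domains, transmembrane segment and tail, and they differ by only 11 stalk residues. A modest trafficking difference is possible, but one that large is unlikely. A change beside the membrane, where sheddases cut, is much more readily explained by altered cleavage. Surface biotinylation would confirm this if a stricter claim were needed.

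A second possibility is that the ratio distorts the difference. Shedding depletes the extract, and a faint v8 medium band is sensitive to background subtraction. If equal culture fractions are compared, expressing release as a share of total protein gives 33% against 4.8%, or sevenfold. With continuing synthesis and similar cellular pools, the medium-to-extract ratio is the more natural index of release per available molecule. Either treatment leaves a large difference, provided the bands lie within the linear range. The shared tag makes unequal detection unlikely, and suppression by BB94 argues against leakage from dead cells.

The figure to report is 0.5/0.05, or about tenfold greater metalloprotease-dependent shedding of v8/9 than v8 in LPS-treated Raw 264.7 cells. It should be given with both background-corrected ratios, their spread and the collection time, and described as relative shedding susceptibility in cells, since it is not an enzyme rate constant. The vehicle values should appear alongside it to show how much of the release is induced by LPS.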